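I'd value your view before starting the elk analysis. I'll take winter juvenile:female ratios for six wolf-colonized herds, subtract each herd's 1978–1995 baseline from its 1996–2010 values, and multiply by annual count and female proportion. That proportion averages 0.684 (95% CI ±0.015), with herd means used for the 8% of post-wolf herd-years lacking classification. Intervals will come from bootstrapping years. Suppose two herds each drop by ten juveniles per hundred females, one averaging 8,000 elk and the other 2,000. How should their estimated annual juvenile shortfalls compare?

If this comparison came out wrong despite tidy intervals, I would look at the conversion from total count to females, because bootstrapping cannot reveal a consistent bias there. Herd means could misrepresent the unclassified years. But those are only 8% of herd-years, so even a 10% error in all of them would shift average female numbers by roughly 0.8%. Concentrating the gaps in one herd would still move it by only a few percent, which is negligible against a fourfold size difference.

The herds could also differ in female proportion, since the narrow interval describes the overall mean. Yet values as different as 0.65 and 0.72 would only move the comparison to about 3.6 or 4.4, and using each herd's own proportion accounts for that.

The larger herd's estimated shortfall should therefore be about four times the smaller's. A drop of 0.10 juveniles per female gives 0.10 × 8,000 × 0.684, or about 547 juveniles a year, against about 137 for the herd of 2,000. Go ahead as planned, describing these as midwinter shortfalls relative to baseline. The decline per female is identical, and the calculation alone doesn't establish how much of it wolves caused.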